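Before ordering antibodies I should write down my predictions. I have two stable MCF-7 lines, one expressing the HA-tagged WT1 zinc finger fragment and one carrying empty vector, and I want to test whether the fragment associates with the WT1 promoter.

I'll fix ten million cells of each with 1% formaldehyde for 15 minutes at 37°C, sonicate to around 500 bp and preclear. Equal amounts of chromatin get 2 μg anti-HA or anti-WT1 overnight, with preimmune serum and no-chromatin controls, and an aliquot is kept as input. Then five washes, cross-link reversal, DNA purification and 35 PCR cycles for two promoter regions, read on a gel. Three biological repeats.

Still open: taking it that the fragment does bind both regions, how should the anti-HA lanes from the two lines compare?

What differs between my two lines is the HA epitope. Both contain the WT1 promoter and endogenous WT1, but only one has a protein that anti-HA should capture. If that fragment sits on both regions, formaldehyde should hold it there and the antibody should bring both down.

Could I get a band anyway from chromatin that sticks indiscriminately? Some always comes through, and 35 cycles can reveal a small amount. To erase the difference, though, background would have to approach the specific recovery, or be high enough for both reactions to plateau. As a rough estimate, tenfold enrichment gives a lead of a little over three cycles, so late cycling could compress the contrast. However, I am preclearing and washing five times, and an overexpressed, tagged DNA-binding protein is a favourable target. A faint background band seems much likelier than equal bands. The vector line measures that background with the same antibody, while preimmune serum and no-chromatin controls reveal stickiness and contamination. If the negatives were strong, I would reduce the cycle number.

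I also wonder whether the two regions are independent. With fragments around 500 bp, one occupied site can give signal at neighbouring amplicons. That limits how finely I can map binding, but it doesn't alter the comparison between lines.

So I predict a clear anti-HA band for both promoter regions in the fragment line, and no band or only a faint one in the empty-vector line, similar to preimmune serum. Inputs should amplify comparably from both lines, and the no-chromatin lanes should be blank. The vector line may well be positive with anti-WT1 because it has endogenous protein, but that will not make it positive with anti-HA. I'll read the gel as evidence of association, without treating band brightness as a measure of occupancy.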